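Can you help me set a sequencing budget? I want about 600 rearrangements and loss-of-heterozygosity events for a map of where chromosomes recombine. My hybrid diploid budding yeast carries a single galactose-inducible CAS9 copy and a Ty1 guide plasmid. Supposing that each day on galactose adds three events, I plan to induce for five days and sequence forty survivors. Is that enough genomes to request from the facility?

Budget on about three events per clone in total, which means 600 / 3 = 200 induced genomes. In hybrid diploid yeast with this Ty1 setup, survivors of several days of induction carry about as many alterations as cells induced for a few hours. Your forty genomes would supply only around 120 events. Long induction also kills nearly all the cells, and most survivors have lost CAS9, so your tally would include any recombination that removed the gene.

Make the clones this way instead.

1. Set aside part of the guide-carrying culture as an uninduced control.
2. Incubate the rest in liquid 2% galactose for 4 hours, then spread it on glucose. Most cells will survive.
3. Pick separate colonies and isolate a derivative of each that has lost the guide plasmid.
4. Sequence both groups against the parent, and subtract the control's mean event count to find how much induction added.

Since three is an approximate average, leave some margin. Request about 220 induced genomes, plus the parent and the uninduced controls.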